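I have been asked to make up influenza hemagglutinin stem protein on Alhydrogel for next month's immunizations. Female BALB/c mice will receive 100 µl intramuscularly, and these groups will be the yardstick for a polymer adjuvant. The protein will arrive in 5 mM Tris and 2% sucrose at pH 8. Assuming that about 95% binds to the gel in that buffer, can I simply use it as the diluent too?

I need NaCl in the diluent. This protein on alum gives higher titers and better protection with 140 mM NaCl than without it, at the same pH and with over 90% bound in both. My assumed 95% would therefore be false reassurance. Perhaps salt helps by clumping the gel particles, or perhaps by bringing a very hypotonic injection close to the tonicity of tissue. I have no favorite between the two, and the same addition serves both.

The finished doses should contain 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8. For each milliliter, that means including 28 µl of 5 M NaCl if nothing else supplies salt. I must also make up the Tris and sucrose diluted by the gel stock.

I will measure binding in that mixture but judge potency from the sera. One workable layout is 0.1, 1 and 10 µg of protein, each with 50 µg of adjuvant, given twice three weeks apart. The polymer will be measured against the salted formulation.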